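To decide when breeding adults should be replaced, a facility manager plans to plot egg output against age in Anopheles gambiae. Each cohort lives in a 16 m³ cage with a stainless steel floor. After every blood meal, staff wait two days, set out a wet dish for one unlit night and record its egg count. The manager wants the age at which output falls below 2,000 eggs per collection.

Each recorded count arises from two events: females produce eggs, and then they choose where to lay them. In darkness they often choose reflective flooring, probably because it resembles water. Output is therefore T = D + F, where D is dish eggs and F is floor eggs.

The records contain only D, which can fall below 2,000 while T remains above it. Productive cohorts could be discarded early, and no standard multiplier recovers the missing eggs.

For D to approach T, F must shrink, so the dish must be easy to find. Place it next to the resting shelter before dusk and **keep a dim lamp aimed at it through all the dark hours**. Use the weakest beam that reveals it, limit spill and bypass the room timer for that lamp alone.

Because this remedy rests on experience in one facility, verify it. Clean floor patches of total area a beforehand and count their n eggs next morning. For floor area A, F = nA/a. Once D/(D + F) stays high, build the age curve from fresh collections under that same lighting.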